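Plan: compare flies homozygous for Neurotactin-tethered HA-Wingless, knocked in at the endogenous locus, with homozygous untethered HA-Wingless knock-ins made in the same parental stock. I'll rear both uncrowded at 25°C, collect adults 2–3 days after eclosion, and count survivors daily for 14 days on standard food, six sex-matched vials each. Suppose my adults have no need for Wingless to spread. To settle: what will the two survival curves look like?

The two curves should lie almost on top of each other and stay nearly flat, with roughly 90% or more of each genotype alive on day 14.

The flies will be only 16–17 days old at the last count, while healthy adults at 25°C typically live for something like six to eight weeks. If they don't need Wingless to spread, the tethered protein supplies the signal they do need, and I should see only scattered losses, such as the odd fly stuck in the food.

Could making the engineered chromosome homozygous expose an unrelated recessive mutation that kills the tethered flies? Both knock-ins come from the same parental stock and both are homozygous, so recessives on that background should be largely shared. To separate the curves, a mutation would have to be private to one line, allow development to adulthood and then kill within about two weeks. That is an unlikely combination, and nothing here suggests it. I'll run the six vials per genotype as planned and expect only ordinary variation between vials.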